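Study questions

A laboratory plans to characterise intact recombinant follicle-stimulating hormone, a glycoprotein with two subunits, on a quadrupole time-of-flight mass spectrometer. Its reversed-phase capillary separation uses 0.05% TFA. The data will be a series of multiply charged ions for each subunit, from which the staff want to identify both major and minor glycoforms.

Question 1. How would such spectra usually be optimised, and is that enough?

Answer 1. The usual approach is to raise in-source collision-induced dissociation (CID) or use less TFA, but both can leave the TFA adducts that split the signal. With the related hormone hCG, adducts persist when TFA is halved or blended equally with difluoroacetic acid (DFA). In-source CID works for some glycoproteins, yet can fail for hCG at full voltage. That failure is known from one setup, and its cause is unresolved.

Question 2. What else should the laboratory try, and how should it judge the result?

Answer 2. It should try gentle activation of all ions in the collision cell, without selecting a precursor. On an Exactive Plus Orbitrap this is All Ion Fragmentation (AIF), and its minimum of 10 eV lowers the adduct-to-parent ratio of abundant hCG alpha glycoforms about tenfold. That benefit isn't established for this hormone or instrument, so a direct comparison is needed.

Keeping the column and source fixed, run one sample with no dissociation, with in-source CID and with the nearest equivalent of minimum-energy AIF. Choose strong, medium and weak glycoforms. Locate their adducts n × 113.993/z above the parent, where n is one to three and z is the charge, and compare parent intensities and adduct-to-parent ratios.

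Activation isn't guaranteed to preserve glycoform proportions. Look for a shift towards fewer sialic acids relative to the run without dissociation. Merely finding peaks separated by 291.095 Da is no evidence of damage, as natural glycoforms differ by that amount.

Question 3. Which conditions should it adopt?

Answer 3. If adducts are negligible and signal is sufficient, it should keep its method. Otherwise, it should take the mode that helps most without shifting the pattern.

For hCG, AIF with 0.05% DFA replacing all TFA nearly eliminates adducts, at the cost of partial subunit co-elution. Testing that here means checking for adducts at n × 96.002/z and reselecting charge states, which may rise by about one. The laboratory should keep TFA if its separation requires it, and try DFA if adducts still interfere and it has resolution to spare.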